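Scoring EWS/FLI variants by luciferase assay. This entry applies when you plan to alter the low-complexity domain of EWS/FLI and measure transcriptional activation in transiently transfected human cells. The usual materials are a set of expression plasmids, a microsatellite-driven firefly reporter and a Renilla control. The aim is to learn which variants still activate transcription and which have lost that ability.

Each reading comes from a protein acting on one particular DNA construct. The tyrosine-to-alanine mutant DAF looks nearly dead on an isolated repeat yet matches wild type on the NR0B1 promoter in HEK293-EBNA cells, and it is partly active in A673 sarcoma cells. Other mutants may differ.

1. Screen every variant on both the isolated repeat and about 1.6 kb of native promoter, including its repeat and start site, in a promoterless vector. The repeat alone can hide activity.
2. Make repeat-free versions of both, because the microsatellite earns credit only if deleting it lowers induction.
3. Include wild type, empty vector and an EWS-domain deletion, keeping protein levels comparable so that abundance does not pass for strength.
4. Calculate F as firefly/Renilla relative to empty vector. A reasonable score is (F_mutant − 1)/(F_wild-type − 1), with the deletion's replicate variation defining inactivity. Keep the reporters' scores separate, since they can disagree.
5. Retain variants active on either reporter, and reserve "fully functional" until endogenous targets and transformation have been tested in sarcoma cells.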